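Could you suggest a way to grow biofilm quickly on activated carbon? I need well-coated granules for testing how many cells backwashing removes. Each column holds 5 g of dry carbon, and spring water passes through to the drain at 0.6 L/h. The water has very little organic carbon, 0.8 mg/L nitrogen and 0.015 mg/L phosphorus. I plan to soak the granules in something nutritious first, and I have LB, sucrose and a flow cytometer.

Most people would screen both soaks in flasks of spring water and pick the winner. That tends to favour LB, which brings its own nitrogen and phosphorus. A flask soon exhausts the water's minerals, whereas your column keeps receiving more while adsorbed sucrose stays put.

Calculate the supply per gram as concentration × flow × time ÷ dry mass. Eight days gives you 23 L per gram, carrying about 18 mg nitrogen and 0.35 mg phosphorus. A preload of 10 mg substrate carbon needs roughly 1.2 mg and 0.26 mg at most, so choose sucrose. It can give several times more biofilm than LB under flow.

Shake each gram for 24 hours in 50 mL of sterile 0.48 g/L sucrose, and confirm uptake from the fall in dissolved organic carbon. Rinse briefly, pack and start the water. Schedule backwashing near day eight, because biomass declines afterwards. The evidence comes from one groundwater, so check the gain against LB and unloaded columns, using identical sonication and counts per dry gram.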